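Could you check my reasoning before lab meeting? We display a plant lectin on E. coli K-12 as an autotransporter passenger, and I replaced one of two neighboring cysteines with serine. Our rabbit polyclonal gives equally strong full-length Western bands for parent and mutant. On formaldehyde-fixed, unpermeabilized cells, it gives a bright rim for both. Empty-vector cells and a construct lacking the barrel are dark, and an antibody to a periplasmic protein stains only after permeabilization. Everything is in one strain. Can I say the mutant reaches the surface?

Yes, you can report it as exported.

Cysteine substitutions call for extra care when the Western is normal but intact cells are dark. An altered fold can apparently hide the epitopes a serum needs on fixed cells, while denaturation exposes them on the blot. Such a mutant needs an independent test, such as protease shaving, before anyone calls it export-defective.

Your mutant has a bright rim, so the serum plainly recognizes it, and the usual reading holds. The empty vector shows that the signal is specific. The barrel deletion and periplasmic control show that antibodies are not reaching protein inside the cells.

Finish the experiment in the ordinary way. Repeat the staining on independent cultures, image all strains at the same exposure, and present the controls and Western beside the mutant. You do not need shaving or a tagged construct for this claim. Describe the passenger as expressed and surface-exposed, and run a sugar-binding assay if you also want to say that the lectin works.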